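Is an empty vector really empty? Yeast researchers trap protein contacts by building a light-activated amino acid into a protein. One standard plasmid, pESC-LEU, carries an overlooked transfer RNA gene that reportedly hinders this incorporation, possibly by misreading the chosen codon. Real contacts can then go undetected. A tool picked for one job can bring other effects along.

**Exercise**

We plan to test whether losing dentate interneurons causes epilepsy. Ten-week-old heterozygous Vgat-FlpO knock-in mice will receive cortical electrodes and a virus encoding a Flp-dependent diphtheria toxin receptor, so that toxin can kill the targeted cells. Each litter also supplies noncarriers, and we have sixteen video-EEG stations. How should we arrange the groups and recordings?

**Solution**

The mouse, like the plasmid, is engineered equipment assumed to be otherwise normal. Whatever such equipment does unprompted gets credited to the experiment. The plasmid hides real contacts, whereas a seizure-prone mouse would exaggerate the harm of cell loss.

Injected, implanted Vgat-FlpO heterozygotes can indeed seize without ablation, possibly because the insertion weakens inhibition, though the evidence comes from one colony. Comparing them with noncarriers therefore cannot establish causation.

The plasmid can be repaired, but we need the insertion and must measure its contribution. Randomize identically operated carriers to toxin or saline, and add reporter-expressing carriers given toxin. Allow two weeks of recovery, record at least one baseline week, and continue through treatment and four weeks beyond, since late rates alone can resemble those of unablated carriers. Subtract the controls' mean change in seizure frequency from that of the ablated mice.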